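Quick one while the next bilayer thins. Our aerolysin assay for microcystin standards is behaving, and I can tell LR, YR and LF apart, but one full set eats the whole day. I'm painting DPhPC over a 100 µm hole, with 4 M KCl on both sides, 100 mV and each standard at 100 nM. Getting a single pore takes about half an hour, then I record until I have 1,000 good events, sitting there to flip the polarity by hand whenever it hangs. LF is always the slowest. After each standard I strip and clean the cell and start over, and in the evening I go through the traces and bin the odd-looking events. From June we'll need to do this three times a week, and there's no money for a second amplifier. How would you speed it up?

I'd first drop the standards to 50 nM and run the set at 160 mV. Wild-type aerolysin holds LF so long at 100 mV that few events get through. Excess microcystin can also cause two-level blocks that fail to clear, which may explain your hangs and odd events. Check that events have one level and return to baseline, and try 25 nM if they still step or stick. You'll need new reference values, and bilayer life may be shorter. LR and YR separate best at 100 mV, so confirm that they still resolve.

Then stop rebuilding between standards and run the whole set on one pore. Exchange the analyte compartment with about ten volumes of fresh buffer, using matched push and pull syringes to keep the level steady, then record a two-minute blank to check for carryover. Flush out spare aerolysin as soon as the first pore inserts, which helps prevent a second.

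Next, automate the unblocking. Have the software reverse the voltage for a few hundred milliseconds whenever a block lasts well beyond your real events. These can exceed a second, so start with a ten-second threshold. If it can't trigger on current, use repeating one-minute sweeps with a brief reversal between them. Exclude the blocked time and transients when calculating rates.

Check whether you need 1,000 events. Subsample your existing files at 100, 300 and 500, and take the smallest number that still separates the closest pair. A few hundred often locate a peak well, and 300 gives about 6% counting error on the rate. Collect over 500 for the new reference values.

Replace the evening sorting with a script using fixed limits for dwell time, baseline and noise. Check it against a few days you've sorted by hand, and keep the blockade limits wide so that you don't manufacture the separation.

If bilayers won't survive the exchange, try a 50 µm aperture, or add the standards sequentially without washing, provided their peaks are well resolved and the rising total doesn't bring back the hangs. If you need concentration rather than detailed event shapes, two or three pores will collect faster, as long as you normalise by pore number and overlaps stay rare.

Run LF last, since it's the likeliest to stick, and finish with a short LR repeat to confirm that the pore hasn't changed.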